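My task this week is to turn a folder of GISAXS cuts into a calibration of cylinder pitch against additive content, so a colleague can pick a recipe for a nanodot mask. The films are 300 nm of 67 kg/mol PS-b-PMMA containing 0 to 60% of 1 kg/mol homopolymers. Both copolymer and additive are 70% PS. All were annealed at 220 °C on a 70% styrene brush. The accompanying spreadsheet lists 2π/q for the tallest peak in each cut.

Before fitting anything, I need to know whether every row describes the same reflection. The spreadsheet treats the cylinders as vertical, as this brush would suggest for neat copolymer. At high loading I expect them to be horizontal. Very short chains probably collect at the substrate, and lying cylinders let the PS matrix and its homopolymer cover the PS-rich brush, compensating for the exclusion of PMMA.

First, I will check the morphology using total PS = (1 − h)f + hs, where h is the homopolymer mass fraction and f and s are the PS fractions of copolymer and additive. It stays at 0.70, so cylinders are reasonable throughout.

Second, I will sort by loading. Below about h = 0.2 I expect poor order and random orientation. Order should be best around 0.5 to 0.6, with disorder approaching somewhere beyond that. Sharper peaks will not mean that the cylinders have stood up.

Third, I will return to the patterns and follow the primary peak q* from low loading upward. Wherever the dominant in-plane peak sits near (√3/2)q*, I will assign it to horizontal cylinders. That change alone raises 2π/q by about 15%, and a fit through it would count reorientation as swelling.

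Fourth, for those films only, I will divide the measured in-plane position by 0.866 to recover q*. The row spacing is 2π/q*, and the center-to-center pitch is 4π/(√3 q*). These are the values to plot.

Fifth, I will request cross sections reaching the substrate. A hexagonal top view would not settle matters, since PS-rich blends can form spheres. The supporting evidence covers only one copolymer, brush and thickness, and the enrichment is inferred.

The orientation matters more to my colleague than the corrected curve. Horizontal cylinders will not make a dot mask at any pitch, so we may need to screen other brushes using the blend itself.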